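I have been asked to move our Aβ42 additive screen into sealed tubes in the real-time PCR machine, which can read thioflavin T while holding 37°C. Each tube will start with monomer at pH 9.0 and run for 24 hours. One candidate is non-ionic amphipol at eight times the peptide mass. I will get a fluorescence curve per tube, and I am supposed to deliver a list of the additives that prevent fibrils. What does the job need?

I cannot score the amphipol tube from its curve. This very mixture gives a feeble dye signal while electron microscopy shows many fibrils, and switching detectors gives me no reason to expect otherwise. I need to recover that tube and the additive-free control, negatively stain them, and look across several fields.

If I find fibrils, even "partial inhibitor" would be premature. Blocked dye binding and lower fibril mass are both still possible, so that label requires measuring aggregated peptide without dye. I will reserve grids now and keep amphipol off the list unless the images support it.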